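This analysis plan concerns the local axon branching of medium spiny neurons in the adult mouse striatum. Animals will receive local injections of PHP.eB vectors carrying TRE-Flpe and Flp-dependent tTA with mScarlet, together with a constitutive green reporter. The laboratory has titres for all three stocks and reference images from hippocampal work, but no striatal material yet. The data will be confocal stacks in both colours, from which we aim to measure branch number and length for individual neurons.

Each red neuron arises from two events: infection, followed by enough leaky Flpe expression to recombine an amplifier and start tTA feedback. The second depends on cell type and, nonlinearly, on genomes per cell. Suitable driver:amplifier ratios consequently range from 1:10,000–1:1,000 in CA1 to roughly 1:30 in Purkinje cells, although the latter is thinly supported. Borrowing our hippocampal ratio could leave nothing to trace.

Having no striatal starting value, we will first test 1:10, 1:100, 1:1,000 and 1:10,000 in replicate. Ratios will be calculated by multiplying driver titre by driver volume, dividing by its dilution factor, and then dividing by the product of amplifier titre and volume. Concentrated amplifier will make up 60% of every mixture, and only the driver will change.

Three weeks after injecting about 250 nl, we will record the red fraction of green target neurons. Abundant green with rare red will prompt more driver, whereas poor green will prompt checks of delivery and tropism. Branch measurements will use only the ratio that yields separable cells just beyond the dense core.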